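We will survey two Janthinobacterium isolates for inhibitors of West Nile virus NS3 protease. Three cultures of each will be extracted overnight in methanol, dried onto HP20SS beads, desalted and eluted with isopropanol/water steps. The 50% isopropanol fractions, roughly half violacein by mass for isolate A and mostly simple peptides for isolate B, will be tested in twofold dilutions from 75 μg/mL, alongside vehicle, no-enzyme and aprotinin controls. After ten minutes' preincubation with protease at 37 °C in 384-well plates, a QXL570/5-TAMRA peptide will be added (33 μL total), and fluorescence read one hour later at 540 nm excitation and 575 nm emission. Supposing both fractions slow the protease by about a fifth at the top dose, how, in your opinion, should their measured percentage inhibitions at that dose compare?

This assay reports cleavage as TAMRA fluorescence, so anything absorbing at 540 or 575 nm will look like an inhibitor. Violacein is a deep purple pigment whose broad absorption peaks near 575 nm and covers both wavelengths.

Is there enough to matter? At the top dose, fraction A supplies about 37 μg/mL violacein, or 110 μM. With an extinction coefficient of roughly 20,000 per molar per centimetre and a liquid depth near 3 mm, absorbance is around 0.6. If the pigment stays dissolved, that could remove half to three quarters of the signal. Simple peptides absorb essentially nothing there. None of the listed controls reveals this loss, and it would be dose dependent, just like inhibition.

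Fraction A should therefore appear much more potent, at roughly 60–80% inhibition against about 20% for B, despite their equal effects on the protease. Add each dilution to free TAMRA or fully cleaved substrate and correct for the signal lost, or measure cleavage by HPLC, before ranking the isolates.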